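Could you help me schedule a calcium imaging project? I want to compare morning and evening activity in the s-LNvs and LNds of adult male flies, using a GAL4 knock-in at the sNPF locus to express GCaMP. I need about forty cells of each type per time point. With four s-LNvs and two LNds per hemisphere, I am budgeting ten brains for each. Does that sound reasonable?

Measure how many clock cells the knock-in marks before booking the microscope. Your budget assumes that every peptide-containing cell will be visible, yet there is an sNPF-GAL4 line that consistently labels mushroom bodies and only occasionally labels these neurons. Your knock-in may do better, but its insertion site does not guarantee that.

Cross it to 40xUAS-mCD8::GFP, and fix about five males at zeitgeber time 20. Use PDF and Timeless antibodies to identify the s-LNvs and LNds, and score antibody-stained GFP in each. If coverage looks good, repeat the count with GCaMP, checking that you can find the cells live.

For each cell type, the number of brains needed is forty divided by twice the usable cells per hemisphere. Two LNds per side gives your ten brains, whereas a hypothetical quarter of a cell gives eighty. Stain after recording as well, so that a neighboring neuron's trace is not credited to the clock.

Book sessions from the scarcer cell type's count, and if that count approaches zero, test another driver first.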